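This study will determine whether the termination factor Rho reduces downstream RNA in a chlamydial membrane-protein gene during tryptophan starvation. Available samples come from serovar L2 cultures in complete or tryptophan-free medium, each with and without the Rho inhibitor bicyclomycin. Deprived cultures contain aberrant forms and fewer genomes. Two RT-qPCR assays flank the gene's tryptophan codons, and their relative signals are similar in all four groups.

Rescue can be assessed only once there is a loss to reverse. The existing samples will therefore be described as showing no detectable polarity under medium-only limitation, with no verdict on Rho. Persistence and even hundredfold trpRBA induction will not qualify samples for analysis, because both can occur without ytgCR polarity. Since support for this distinction is narrow, we will compare treatments directly.

New cultures will receive complete medium, tryptophan-free medium with vehicle, or tryptophan-free medium with 120 µM indolmycin from 8 to 28 hours after infection. Titrated interferon-gamma will provide confirmation. A treatment will qualify only if ytgD:ytgA declines from its complete-medium baseline, which is already low.

The target's ratio will be calculated as 2^(Ct5′ − Ct3′). If it declines while that of groEL_1 remains stable, we will compare cultures with and without 25 µg/mL bicyclomycin during the last four hours. Recovery of ytgD:ytgA will verify inhibitor activity. Target recovery will support Rho involvement, whereas its absence will leave both termination and RNA decay possible.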